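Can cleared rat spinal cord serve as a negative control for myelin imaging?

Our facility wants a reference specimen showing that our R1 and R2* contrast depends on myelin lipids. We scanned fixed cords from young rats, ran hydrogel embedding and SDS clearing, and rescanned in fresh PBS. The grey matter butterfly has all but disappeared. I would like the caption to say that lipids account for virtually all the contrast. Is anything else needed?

Yes, you need to image the cords at their original size. SDS-cleared tissue takes up water, sometimes reaching triple its volume, and stays enlarged in PBS. The butterfly could have faded partly because its nonlipid material is now so dilute.

Transfer unstained cords into 47.5% 2,2′-thiodiethanol (TDE), which should reverse the expansion. Once volume and relaxation rates plateau, scan them alongside a tube of that medium. Check grey and white volumes against your first images.

For each rate, compute the loss as 1 − ΔR(cleared)/ΔR(original), where ΔR is white minus grey. Put the PBS and TDE losses together in the caption. A returning butterfly would undercut the words "virtually all".

Partial recovery has only slim support in aged human brain, so treat it as something to test in young rat cord. Also, neither loss measures lipid alone. TDE changes relaxation and contributes signal, which you should look for in the tube and echo decays. Stain spare segments to see whether iron has left or white matter lipid remains.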